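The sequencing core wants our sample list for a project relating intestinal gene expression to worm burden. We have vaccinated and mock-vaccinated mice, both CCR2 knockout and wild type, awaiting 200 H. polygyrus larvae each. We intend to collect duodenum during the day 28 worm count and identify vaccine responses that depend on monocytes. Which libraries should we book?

Available libraries equal mice challenged multiplied by the fraction surviving to collection. For mock-vaccinated knockouts, that fraction may approach zero, because larval emergence on days 7–9 can bring fatal intestinal bleeding. Vaccinated knockouts can survive and clear worms. Any late contrast requiring all four groups may therefore fail.

Book day 28 libraries to compare the vaccinated genotypes, plus wild-type mock controls. Mortality is not well established, so pilot a few unvaccinated knockouts with humane endpoints. If they succumb, collect all four groups on days 5–6 for early responses. Report survival alongside expression.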